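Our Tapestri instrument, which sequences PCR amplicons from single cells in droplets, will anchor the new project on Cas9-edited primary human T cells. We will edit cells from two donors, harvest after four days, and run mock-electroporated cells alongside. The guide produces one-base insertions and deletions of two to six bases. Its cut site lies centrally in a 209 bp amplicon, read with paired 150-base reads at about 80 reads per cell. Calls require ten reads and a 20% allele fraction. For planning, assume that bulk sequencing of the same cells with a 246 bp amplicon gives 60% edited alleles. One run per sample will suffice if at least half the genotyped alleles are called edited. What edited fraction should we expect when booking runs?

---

The bulk value of 60% should carry over unless one method treats edited and unedited alleles differently. A central cut lies about 105 bases from either end of the 209 bp amplicon, so each 150-base read can cross it, although barcode sequence shortens the useful part of one mate. Changes of one to six bases leave ample flanking sequence for alignment, lie far from the primers and barely alter amplification. Large deletions or unrepaired breaks would be missed by both of these similarly sized amplicons, so they should not open an appreciable gap.

The calling thresholds could lose edits if coverage were thin. At 80 reads, however, a heterozygous cell should give about 40 edited reads against a requirement of 16. Even at ten reads, balanced sampling gives fewer than two edited reads only about 1% of the time. Cells with two different edits likewise carry each at about 50%, and cells below ten reads leave the denominator altogether.

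Single-cell amplification sometimes loses one allele entirely. A heterozygote then appears either unedited or fully edited, and with such similar templates the two errors should be about equally common. This distorts zygosity while leaving the overall allele fraction nearly unchanged. Even if half the cells were heterozygous and a tenth of those were all miscalled as unedited, the estimate would fall by only 2.5 percentage points.

False edits from polymerase or sequencing errors should rarely reach 20% of a cell's reads, and the mock samples would expose any recurrent artifact at the site. With a thousand or more genotyped cells, sampling uncertainty is within about three points, well short of the ten-point margin.

Expect about 60% of genotyped alleles to be called edited, give or take a few points. Given the assumed bulk result for each donor, the fraction is very likely to exceed one half, so book one run per sample as planned.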